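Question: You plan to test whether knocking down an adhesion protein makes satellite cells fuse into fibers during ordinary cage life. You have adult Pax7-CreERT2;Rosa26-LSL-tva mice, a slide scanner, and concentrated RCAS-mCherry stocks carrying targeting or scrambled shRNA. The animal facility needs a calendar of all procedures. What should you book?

Model answer: The tool favors a state that the subject must stay out of. Forcing that state would improve delivery while producing the effect under test, and a preference may leave room to work without forcing it. Here, booking an injury to supply RCAS with dividing cells would drive fusion in both groups and obscure the knockdown.

Repeated tail-vein dosing can label enough satellite cells in untouched muscle. Because success differs between laboratories, book a pilot first, measuring the labeled share of Pax7+ cells against injected mice lacking TVA.

Then, counting the last tamoxifen dose as day 0, inject on days 3, 4 and 5. Examine some mice 72 hours later, when fibers should be unlabeled, and harvest the rest on day 26. Labeled single cells in controls should be over 95% Pax7+ and under 5% MyoD+. Reserve scanner time for whole cross-sections, to test for increased MyoD and more labeled fibers per labeled single cell.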